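Poorly soluble substances sometimes do less when more is supplied. A plant extract can make cultured intestinal cells leak at modest doses yet appear harmless at high ones, possibly because its damaging constituents precipitate. The cells then meet less of those constituents than the nominal dose implies.

Similarly, a greasy antibacterial peptide in an agar well can clear the surrounding bacteria at a small dose and leave no clear zone at a large one. The cause is unknown. In both cases, one dose is a poor guide to another.

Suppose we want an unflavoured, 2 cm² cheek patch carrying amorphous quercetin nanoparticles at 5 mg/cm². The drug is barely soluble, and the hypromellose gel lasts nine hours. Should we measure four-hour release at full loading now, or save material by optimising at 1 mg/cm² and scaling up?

Here too, a sparingly soluble material would be judged at one dose and used at another. Loading corresponds to dose, and released quercetin to the response, so scaling up could overstate delivery.

Measure at full loading. With amorphous curcumin nanoparticles in such gels, raising the loading can reduce even the absolute mass released, probably through precipitation inside the film. Quercetin may do likewise, so include a 1 mg/cm² control and compare milligrams released per square centimetre. If release falls, try a faster-disintegrating matrix, such as hydroxypropyl starch, first. That restores curcumin release, whereas switching plasticizer or using additives that help at low loading does not.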